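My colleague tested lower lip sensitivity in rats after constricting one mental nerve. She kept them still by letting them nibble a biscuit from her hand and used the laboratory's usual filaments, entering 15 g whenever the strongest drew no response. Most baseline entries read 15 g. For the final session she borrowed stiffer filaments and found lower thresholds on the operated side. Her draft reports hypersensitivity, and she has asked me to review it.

The conclusion is not yet supported. Hand feeding was sensible, but it commonly gives thresholds near 16–32 g, so her baselines mostly record the kit's limit. She therefore cannot tell whether the operated side fell or the opposite side rose, which can happen after constriction and looks just like hypersensitivity. She should repeat the work with rats trained to rear and eat continuously, using filaments up to 40 g throughout. Three baselines will confirm the range. Each side should then be compared with its own starting value and with sham animals.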